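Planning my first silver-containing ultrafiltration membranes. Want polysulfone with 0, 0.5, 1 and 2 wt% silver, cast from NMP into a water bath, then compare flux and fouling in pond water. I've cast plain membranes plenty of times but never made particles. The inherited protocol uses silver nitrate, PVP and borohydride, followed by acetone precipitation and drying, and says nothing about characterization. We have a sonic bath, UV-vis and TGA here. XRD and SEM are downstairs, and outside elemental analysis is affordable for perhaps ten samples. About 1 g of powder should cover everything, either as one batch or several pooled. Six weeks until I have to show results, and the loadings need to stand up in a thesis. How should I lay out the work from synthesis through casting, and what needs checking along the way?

Make and assay all the powder before casting, since retained PVP and salts make powder weight overstate silver. Borohydride becomes sodium borate, which acetone can precipitate with the particles at every wash. It survives heating, so even a flat TGA residue gives only an upper limit on silver.

In weeks one and two, run a pilot, then several batches. Dialyze against water before precipitation to remove borate, dry under vacuum at room temperature, and pool batches that redisperse with a peak near 400 nm. Send three portions for silver, sodium and boron analysis. Run TGA to estimate PVP, and XRD from about 5° 2θ (copper radiation) to catch crystalline borate below silver's 38° peak.

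In weeks three and four, sonicate the powder into NMP before adding polysulfone. Dose by assayed silver relative to polysulfone, equalize PVP across all formulations, and cast each in triplicate.

Finish with SEM, flux after compaction, fouling and flux recovery, using one pond water collection. Assay one membrane per loading, since silver escapes during casting, and save three analyses for leaching.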